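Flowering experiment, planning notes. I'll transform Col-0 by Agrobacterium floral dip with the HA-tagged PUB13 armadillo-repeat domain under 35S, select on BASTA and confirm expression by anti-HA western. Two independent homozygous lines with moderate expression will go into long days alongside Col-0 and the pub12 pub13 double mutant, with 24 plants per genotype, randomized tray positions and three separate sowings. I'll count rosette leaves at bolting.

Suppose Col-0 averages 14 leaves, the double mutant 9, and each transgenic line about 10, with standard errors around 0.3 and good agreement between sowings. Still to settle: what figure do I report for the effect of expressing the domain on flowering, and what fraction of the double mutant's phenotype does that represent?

Following the construct from the dip onward, the first place it could mislead you is where the T-DNA lands. An insertion in native PUB13 could cause early flowering without the domain doing anything. However, that gene occupies a few kilobases of a roughly 135-megabase genome, so the chance is on the order of one in tens of thousands per insertion. Both independent lines would need such a hit, or separate hits in other flowering genes with matching effects, so you can dismiss this.

Next, the transgene has to become protein and stay expressed. BASTA resistance alone wouldn't establish that, but your western does. Silencing in some plants would tend to dilute the effect, and the tight, repeatable counts give little sign of it. The transcript could also trigger co-suppression of native PUB13, although that would usually silence the transgene too, which fits poorly with two lines accumulating the protein. Competition for the native ligases' partners is plausible, but these counts don't establish the mechanism, and your figure doesn't depend on it.

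Finally, the effect becomes a leaf count. Rosette leaves at bolting measure the developmental stage of flowering, and all genotypes are scored the same way in the same sowings. The result should stay in leaves, since converting it to days would assume equal rates of leaf production.

Report that expressing the domain brings flowering forward by about 4 rosette leaves, from 14 to 10, a reduction of about 29%, and show both lines separately. The standard error of each difference is about 0.4 leaves. The double mutant flowers 5 leaves early, so the domain reproduces 4/5, or about 80%, of its leaf-number phenotype, with a rough standard error of 8 percentage points per line. That is a strong partial phenocopy, though it doesn't mean that 80% of PUB12/13 activity is lost.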